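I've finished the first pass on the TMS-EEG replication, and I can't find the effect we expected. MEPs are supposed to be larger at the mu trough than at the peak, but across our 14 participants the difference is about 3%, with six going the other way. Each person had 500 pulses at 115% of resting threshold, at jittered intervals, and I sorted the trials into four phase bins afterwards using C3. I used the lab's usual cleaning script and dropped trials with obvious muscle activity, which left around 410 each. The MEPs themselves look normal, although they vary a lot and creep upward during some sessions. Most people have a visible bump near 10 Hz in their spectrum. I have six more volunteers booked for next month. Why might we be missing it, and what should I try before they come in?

My best bet is that trials are landing in the wrong phase bins, which you can test with your existing data. Try these in order:

- C3 alone mixes mu with posterior alpha. Subtract the mean of FC1, FC5, CP1 and CP5, and check that the 10 Hz bump survives.
- Your cleaning script may filter across the pulse. Zero-phase filters spread the artefact and evoked response backwards, which can give peak and trough trials similar apparent phases. Cut raw data at −5 ms and estimate phase by autoregressive prediction, validating on pulse-free stretches.
- Weak mu and drift add noise. Regress log MEP on sine and cosine of phase plus trial number, using higher-power trials.

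If nothing emerges, consider adding a separate block near 110% of threshold, since weaker pulses tend to show more relative modulation. Fix the analysis before next month. The trough advantage is not universal, so a null could be real.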